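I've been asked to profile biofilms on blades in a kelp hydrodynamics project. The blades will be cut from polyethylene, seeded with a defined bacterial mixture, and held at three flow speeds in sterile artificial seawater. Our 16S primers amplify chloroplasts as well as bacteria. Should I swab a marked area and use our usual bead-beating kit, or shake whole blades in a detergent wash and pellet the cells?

Rubbing a surface makes me ask what comes off besides the film, and whether the assay would see it. On real kelp, swabs damage host cells, which probably explains why they can return more chloroplast reads than washes do.

That needs a source of chloroplasts. Polyethylene has no cells to rupture, and sterile water seeded only with bacteria supplies no algae. Neither the swab nor the beads can release plastid DNA here, so a two-hour wash and two spins would have none to exclude.

I'll swab the same area on every blade and extract with our usual kit.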